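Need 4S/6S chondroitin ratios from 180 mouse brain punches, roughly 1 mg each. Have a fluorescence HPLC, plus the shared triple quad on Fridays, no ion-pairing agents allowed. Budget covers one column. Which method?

I'd use chondroitinase ABC digestion, AMAC labeling and fluorescence HPLC on a C18 column (about 150 × 4.6 mm, 3 µm). It has enough sensitivity for 1 mg punches, runs any day and needs no ion pairing.

- Delipidate with acetone, digest with Pronase overnight and heat-inactivate thoroughly. Wash on a 3 kDa filter to remove salts and glucose, which also takes the label.
- Digest with 10 to 20 mU chondroitinase ABC in 50 mM ammonium acetate, pH 8, overnight at 37 °C. Collect and dry the filtrate.
- Add 5 µL of 0.1 M AMAC in 85:15 DMSO and acetic acid. After 15 minutes, add 5 µL of fresh 1 M sodium cyanoborohydride in a hood, then incubate for four hours at 45 °C in darkness.
- Dilute in 50% DMSO and run a shallow acetonitrile gradient in 60 mM ammonium acetate, with excitation near 425 nm and emission near 520 nm.

Pilot spare punches first, because 6S is only a few percent of adult brain chondroitin and needs clean separation from 4S. Label standards at realistic ratios alongside each batch, randomize groups and include a pooled control. Allow about two weeks of instrument time.

If 6S is too weak or has an interference, take the same column and derivatives to Friday's triple quad, using negative mode and a flow split.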